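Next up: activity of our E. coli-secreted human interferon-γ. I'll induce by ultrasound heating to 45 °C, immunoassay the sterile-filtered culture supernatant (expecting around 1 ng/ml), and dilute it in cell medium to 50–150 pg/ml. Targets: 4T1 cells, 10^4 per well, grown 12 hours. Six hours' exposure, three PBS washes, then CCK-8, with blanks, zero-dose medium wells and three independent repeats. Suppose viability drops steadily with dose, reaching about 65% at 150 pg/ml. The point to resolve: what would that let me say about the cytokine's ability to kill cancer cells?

The obvious reading is that secreted interferon-γ kills cancer cells in a dose-dependent way. But could the rest of the supernatant be responsible? Getting 50–150 pg/ml from 1 ng/ml means adding 5–15% spent bacterial broth. Endotoxin, acids and products released by heated bacteria all pass the filter and rise exactly in step with the cytokine, while the zero-dose wells contain none. That much broth could plausibly cut the signal by a third.

The cytokine is also a poor candidate. Human interferon-γ does not appreciably activate the mouse receptor, and 4T1 is a mouse line. Even in responsive cells, six hours at these doses would be very little for killing. CCK-8 after washing also falls with detachment or slowed metabolism.

I need volume-matched supernatant from identically heated empty-vector bacteria, a neutralizing antibody and purified cytokine, tested on a responsive human line for 48–72 hours with a direct death assay.

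As designed, the result would say nothing about killing by interferon-γ. The drop would most likely come from other supernatant components.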